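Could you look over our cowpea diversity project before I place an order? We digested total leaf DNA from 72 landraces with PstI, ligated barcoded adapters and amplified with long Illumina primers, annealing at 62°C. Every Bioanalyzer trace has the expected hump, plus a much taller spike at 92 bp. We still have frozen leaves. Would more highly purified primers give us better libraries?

Hold the order until you know what the spike depends on. It resembles primer dimer, but in common bean a product of this size tracks with mitochondrial DNA, apparently because the primers anneal there partially. Cleaner primers would not prevent that. The evidence is limited to bean and the mechanism is inferred, so cowpea needs its own check.

Take water, lambda DNA and cowpea total, nuclear, chloroplast and mitochondrial DNA through your current protocol. A spike from water or lambda justifies investigating reagents. If only total and mitochondrial DNA produce it, change both extraction and cycling.

Resuspend ground frozen leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge for 10 minutes at 200 g, pour off the released organelle DNA and extract the pelleted nuclei. Then run about 24 cycles of 95°C and 72°C, for 20 seconds each, provided your primers can anneal that hot.

Look for a smaller spike and an intact hump before gel-selecting 200 to 500 bp.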